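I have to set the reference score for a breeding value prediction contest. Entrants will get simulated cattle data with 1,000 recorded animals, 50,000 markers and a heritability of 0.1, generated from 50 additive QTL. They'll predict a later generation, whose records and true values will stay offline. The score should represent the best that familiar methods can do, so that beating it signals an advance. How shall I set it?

Entrants copying the answers isn't a concern, as those will be offline.

I'm more interested in the lopsidedness of the problem, with so much riding on so few variables. A yardstick that assumes evenly shared effects barely improves in that setting, so even an ordinary tool for picking variables may pass it.

GBLUP would be that yardstick here. Trees can dwell on markers beside the largest QTL, which is probably what gives them an opening. If I used GBLUP alone, I might set the bar too low and applaud a routine entry as a breakthrough.

So a tuned random forest belongs among my baselines. It can beat GBLUP with about 50 purely additive QTL, and having just 1,000 records at a heritability of 0.1 favours that outcome. I'll tune on a separate replicate, then compare the two on about 20 more, adding Bayesian variable selection because it also uses sparsity. The method with the best mean accuracy will set the score on the contest data. If the organisers raise the QTL count, I'll redo this, since the forest will lose ground while GBLUP's accuracy changes very little.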